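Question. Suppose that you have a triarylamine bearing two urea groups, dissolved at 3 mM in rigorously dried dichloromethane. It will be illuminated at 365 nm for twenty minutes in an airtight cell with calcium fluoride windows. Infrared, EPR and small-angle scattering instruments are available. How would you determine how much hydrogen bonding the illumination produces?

Model answer. Moisture could obscure the N–H region, but the solvent is dry and the cell airtight. The harder issue is that the obvious measurement, loss of free N–H absorbance, is a total to which more than one process can contribute. Naming it after one of them exaggerates that one.

Cysteine assays show how. A capping reagent meant to trap free cysteine also draws it out of a reversible complex, so two pools are reported under one name and the free pool reads high.

Here the two pools would be newly bonded molecules and molecules affected by oxidation, since light can oxidise triarylamines in chlorinated solvents. In triarylamine amides, a few percent of radical cations changes the spectra of several times that share of molecules, apparently through mixed-valence association. For a urea this is only a suspicion, but it could make oxidation look like assembly.

I would therefore treat free N–H loss after illumination as an upper bound on bonding, without subtracting the radical percentage. I would record spectra just before and during exposure, alongside an equally aged dark control, and count radicals by EPR against TEMPO. If the loss tracks the radicals, oxidation may explain it. A red shift alone proves nothing, because oxidised amides give bands near 3200 and 1566 cm⁻¹. I would locate this urea's own bonded bands with a dark concentration series, and claim assembly only if those grow beyond the control and prompt scattering agrees.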